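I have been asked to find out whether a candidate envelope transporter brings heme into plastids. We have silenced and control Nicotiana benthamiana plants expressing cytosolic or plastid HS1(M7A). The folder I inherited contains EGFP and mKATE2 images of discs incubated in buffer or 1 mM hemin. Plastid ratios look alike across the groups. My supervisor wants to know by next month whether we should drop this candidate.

First I must establish whether the hemin changed the cytosolic ratio. Without surfactant, bathing discs can produce no detectable response in any compartment, probably because uptake is poor. If cytosolic treated-to-mock values sit near 1, these images cannot tell me about plastid import. Extracting heme would not settle it, because hemin stuck to the surface would count too.

Next I need controls that change heme from within.

1. I will match leaf ages, since young leaves have more labile heme, particularly in plastids.
2. To raise heme, I will feed its precursor, 5-aminolevulinic acid (ALA), at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, for about 24 hours in the dark.
3. To deplete it, I will block ALA synthesis with 0, 125, 250 and 500 µM gabaculine for 24 hours, going higher if necessary.
4. For each region I will calculate summed EGFP over summed mKATE2, then normalize to the same sensor and compartment in mock discs.
5. I will accept the sensor if ALA lowers the ratio, gabaculine raises it, and baseline ratios do not track expression. Cytosol and plastids should respond, as would mitochondria, whereas nuclei change too little to be useful. Total heme need not follow.
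6. If responses are weak, I will put HS1 through the same series, as it is often clearer.

The evidence on hemin is thin and laboratories disagree, so I will repeat that treatment beside ALA. A response to ALA alone would point to delivery. I could then try a surfactant, but that remedy is untested, and I would need a cytosolic shift against a matched vehicle before comparing import.

ALA only validates my readout, because plastids make heme themselves. Until external heme demonstrably reaches the cytosol, the candidate stays on our list.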